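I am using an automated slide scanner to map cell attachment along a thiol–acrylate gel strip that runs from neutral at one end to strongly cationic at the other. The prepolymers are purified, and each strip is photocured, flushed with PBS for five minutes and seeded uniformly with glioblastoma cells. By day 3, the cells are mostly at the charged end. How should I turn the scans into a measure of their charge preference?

The five-minute flush is the only cleaning your cured strip gets. Solvent or loose chains may remain throughout it and discourage attachment, except where strong charge compensates. Sharing one strip therefore does not cancel the problem, and a steep profile could become nearly flat after thorough extraction.

Make matched strips for a common seeding day. Keep one group on your current routine. Dialyze another in a large water bath for several days, renewing the water daily, and disinfect for an hour in 70% ethanol. Give a third only the ethanol, which may itself extract material. Finish all strips with three sterile PBS washes and an hour in 37°C medium.

Scan a few hours after seeding and on days 3 and 7. Bin live density by fractional position, since swelling may change the length, and recheck stiffness. Calculate the charged-end to neutral-end ratio, treating independent cultures as replicates.

If dialysis fills in the neutral end, the original slope overstated the preference, so report both profiles. I am extrapolating from limited evidence on discs, which makes your matched strips the deciding test.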